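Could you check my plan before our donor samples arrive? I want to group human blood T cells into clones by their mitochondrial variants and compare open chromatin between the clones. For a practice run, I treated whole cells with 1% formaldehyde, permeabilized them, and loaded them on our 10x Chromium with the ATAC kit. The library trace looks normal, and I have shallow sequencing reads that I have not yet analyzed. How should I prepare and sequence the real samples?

Keep your preparation. Formaldehyde is a concern when this assay moves to DNBelab C4, where it gives poor mitochondrial recovery, possibly because crosslinks hinder the polymerase after encapsulation. Cold methanol is the remedy there. You are loading a Chromium, for which the formaldehyde protocol was developed, and methanol's advantage on C4 does not establish any advantage on yours.

1. Fix washed cells in 1% formaldehyde in PBS for 10 minutes at room temperature. Keep them whole, since isolating nuclei discards most mitochondrial DNA.
2. Quench with glycine at a final concentration of 0.125 M, then wash twice in cold PBS.
3. Permeabilize for about 3 minutes on ice in 10 mM Tris-HCl pH 7.4, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Leave out Tween-20 and digitonin.
4. Add 1 mL of the same buffer without detergent, and spin at 500 × g for 5 minutes at 4°C.
5. Resuspend in the kit's diluted nuclei buffer, count, and check for clumps. Tagment and load as usual.
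6. Align to a reference in which nuclear copies of mitochondrial DNA are masked. Do this now for your practice reads, and inspect mitochondrial share, duplication and transcription start site enrichment.
7. Calculate mapped read pairs per cell as target depth × 16,569 / (mitochondrial fraction × usable bases per pair × nonduplicate fraction). Allow a margin, because duplication rises with depth, and confirm that each cell will also have several thousand unique nuclear fragments.
8. Define clones from well-supported variants, then compare their accessibility. Confirm any very rare variant with a sensitive independent assay before building a clone on it.

If the practice reads pass these ordinary checks, process the donors in the same way.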